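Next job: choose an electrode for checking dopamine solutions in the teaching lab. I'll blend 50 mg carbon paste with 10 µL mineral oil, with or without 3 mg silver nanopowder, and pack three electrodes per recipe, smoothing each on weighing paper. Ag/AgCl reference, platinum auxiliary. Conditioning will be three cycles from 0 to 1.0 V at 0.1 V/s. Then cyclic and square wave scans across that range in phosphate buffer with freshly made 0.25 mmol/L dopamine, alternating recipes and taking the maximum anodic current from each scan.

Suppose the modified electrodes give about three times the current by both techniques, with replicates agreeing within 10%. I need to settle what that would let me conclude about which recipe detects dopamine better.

A threefold gain means better detection only if the extra current comes from dopamine, so I need to ask whether the additive reacts in this window. Silver does. In phosphate it oxidises at a few tenths of a volt against Ag/AgCl, close to dopamine, and taking the maximum anodic current will not distinguish them.

Is there enough silver to matter? On an electrode a few millimetres across, this dopamine solution should give roughly 10 µA and pass some tens of microcoulombs per sweep. Oxidising just 1 µg of silver passes about 900 µC, and the paste is about 5% silver by weight. The exposed particles could easily supply the whole increase.

Three conditioning cycles won't reliably remove them, because poorly soluble silver salts stay on the surface and can be reduced back to metal near 0 V. Both techniques would register silver oxidation, and agreement within 10% would only show that I pack electrodes consistently.

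I'll therefore scan both recipes in dopamine-free buffer after identical conditioning, repeating the scans to see whether the background is stable. Then I'll add dopamine in steps and compare calibration slopes at its peak potential, along with the scatter of the blanks.

As planned, the threefold current would not tell me which recipe detects dopamine better, since it could largely be the electrode itself oxidising. The teaching lab gets plain paste unless silver wins that calibration.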